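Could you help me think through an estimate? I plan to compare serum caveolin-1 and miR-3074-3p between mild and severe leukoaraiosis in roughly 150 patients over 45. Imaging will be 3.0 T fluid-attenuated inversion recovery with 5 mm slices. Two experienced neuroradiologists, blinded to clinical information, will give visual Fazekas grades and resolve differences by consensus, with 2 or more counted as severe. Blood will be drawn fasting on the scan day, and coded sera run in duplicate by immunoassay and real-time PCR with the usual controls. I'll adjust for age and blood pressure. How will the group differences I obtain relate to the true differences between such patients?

Visual grading will put some patients on the wrong side of your cut-off, mostly where punctate lesions are just becoming confluent. Because the readers cannot know the marker values, these errors should shrink a difference without creating one. To halve it, roughly a quarter of each group would have to be misassigned, which is implausible with two experienced readers and 3.0 T FLAIR. A rough figure of 5 to 10% would cost about 10 to 20% of the difference, and probably less, since borderline patients are likely to have intermediate marker levels anyway. Record agreement before consensus, and specify whether the cut-off applies to deep, periventricular or summed scores.

Haemolysis and variable clotting time can alter serum microRNA measurements, but would bias the comparison mainly if handling differed by severity. With fasting collection on the scan day and coded samples, they should mostly add scatter.

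Your estimates should therefore be close to the true age- and pressure-adjusted differences, with perhaps slight attenuation. With about 75 patients per group, the 95% interval will be roughly a third of a standard deviation either way, probably more than any grading bias. You can report them as fair estimates of association in patients like yours.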